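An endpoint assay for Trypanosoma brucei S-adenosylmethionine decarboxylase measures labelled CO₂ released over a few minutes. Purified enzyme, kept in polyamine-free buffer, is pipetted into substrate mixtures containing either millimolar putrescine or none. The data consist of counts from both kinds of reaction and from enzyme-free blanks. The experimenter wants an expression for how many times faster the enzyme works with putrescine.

Exposure to putrescine and product collection begin at the same instant, although this enzyme appears to activate slowly even with abundant putrescine. The counts therefore average a rate that is still rising.

Model that rate as v(t) = v∞ − (v∞ − v₀)exp(−kt), where t is exposure time, v₀ is basal activity and v∞ is the plateau. Averaging over an assay of length T, begun after a wait w, gives the fraction of the increase captured:

F = 1 − exp(−kw)(1 − exp(−kT))/(kT).

With no wait and small kT, F is approximately kT/2, so most stimulation is missed. Waiting 3/k raises F above 95%.

Because k is not established, use two hours at 37°C, which reportedly gives maximal activation and preserves basal activity. Incubate two substrate-free portions of enzyme, one with 4 mM putrescine and one with buffer. Start both with warm substrate, maintaining the putrescine level, and take the ratio of blank-corrected linear rates.

The exponential form is an assumption. Test it with waits of 0, 30, 60, 120 and 180 minutes, and verify that the control stays level, since a shrinking denominator inflates the ratio.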